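A deadline set by the swift makes the slow look incapable. Until enough time has passed, the two kinds of negative result, late and never, are indistinguishable.

Consider morpholinos, synthetic molecules that make cells skip a segment of RNA. In flat cultures their effect peaks within days. In mature lab-grown retina it can climb for weeks, possibly because entry and RNA turnover are slow, so the usual harvest date undersells a useful molecule.

Or consider the oxidants released by stimulated white blood cells, which can be tracked as light. In horse blood the glow may still be brightening when a recording suited to pigs or deer ends. Nobody knows why, but the borrowed timetable again yields an underestimate.

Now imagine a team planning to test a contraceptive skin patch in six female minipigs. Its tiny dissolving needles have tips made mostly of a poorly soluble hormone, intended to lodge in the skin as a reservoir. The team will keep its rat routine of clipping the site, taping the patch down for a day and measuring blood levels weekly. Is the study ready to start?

That single day is another allowance made for a faster system, and anything unfinished by then will count as failure. The rat stands where the flat culture stood, and the minipig where the retina or the horse did. Yet stopping a recording merely loses data, while pulling a patch also removes the undelivered dose. Months of further sampling would only reinforce a mistaken verdict against the product.

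Tips of this kind can take days to dissolve in a living minipig, possibly because its skin provides little water, even though they vanish within hours in excised skin. One day may leave almost no reservoir, while two can deliver many times more, though variably and on limited evidence. The team should first try 24 hours, 48 hours and longer in live minipigs, then adopt the shortest tolerated wear at which the tips are gone, drug left on the patch stops declining and blood levels persist after removal.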